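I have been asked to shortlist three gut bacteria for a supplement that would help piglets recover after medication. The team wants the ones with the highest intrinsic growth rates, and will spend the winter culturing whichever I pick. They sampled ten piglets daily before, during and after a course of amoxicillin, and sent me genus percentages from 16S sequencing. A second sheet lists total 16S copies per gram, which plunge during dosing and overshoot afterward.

That plunge and overshoot could make my ranking meaningless. I would ordinarily fit a log-ratio Lotka-Volterra model to the percentages and sort its growth rates, but that treats load as constant. Under wide swings, those rates can lose all agreement with a fit to absolute abundances. Interactions hold up fairly well and drug effects best, even though load multiplies only the interaction term.

So I first divide the totals by their overall mean to get N, and compute its variance. Well below 1, I can expect reasonable agreement. Near or above 1, I will not shortlist from relative growth rates.

Then I will make the comparison myself.

1. I smooth the proportions of the K genera as (p + 0.001)/(1 + 0.001K), and multiply by N for abundances.
2. I take as reference D the always-present genus with the lowest variance of Δlog p/Δt.
3. I regress Δlog(pᵢ/p_D)/Δt on the preceding proportions and a dosing indicator, then Δlog(Npᵢ)/Δt on the preceding abundances and that indicator. The intercepts are the growth rates.
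4. I use ridge for both, since elastic net might zero different terms in each. I tune separate penalties for growth, interactions and dosing by holding out whole piglets.
5. I subtract D's parameters from the absolute fit and correlate the fits one parameter class at a time. For reporting drug effects, I subtract the coefficient of the genus steadiest during dosing.
6. I check held-out forecasts against assuming no change, remembering that good forecasts can coexist with poor growth agreement.

If the growth rankings diverge, I will offer a provisional list from the absolute fit and ask for growth measurements before the team commits its winter. The variance rule rests on thin mouse evidence and is untested far above 1, so these piglets need their own check. Even matching rankings would not prove the biology.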